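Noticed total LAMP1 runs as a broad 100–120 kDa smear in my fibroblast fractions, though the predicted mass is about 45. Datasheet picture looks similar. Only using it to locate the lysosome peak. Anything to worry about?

No, that's what LAMP1 should look like. The predicted mass covers only the polypeptide, and the mature protein carries many N-linked and O-linked glycans that account for more than half its apparent mass. Those sugars vary from molecule to molecule, which gives you the smear. You don't need to deglycosylate it or change antibodies to locate a lysosome peak.

For finding the peak, I'd do the following:

1. Load equal volumes of each fraction. Loading equal protein distorts the distribution because the fractions contain very different amounts of total protein.

2. Quantify the whole smear, using the same size box in every lane and an unsaturated exposure. Plot each fraction as a percentage of the summed signal, which makes runs easy to compare.

3. Include a lane of the starting postnuclear supernatant. It gives you a positive control and a common reference if the fractions span two gels.

LAMP1 is also present on late endosomes, so a shoulder or a second, lighter peak wouldn't be surprising. If you ever need to distinguish those from mature lysosomes, blot for mature cathepsin D at around 30 kDa or run a beta-hexosaminidase assay. For your present purpose, take the fractions with the strongest LAMP1 signal and carry on.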